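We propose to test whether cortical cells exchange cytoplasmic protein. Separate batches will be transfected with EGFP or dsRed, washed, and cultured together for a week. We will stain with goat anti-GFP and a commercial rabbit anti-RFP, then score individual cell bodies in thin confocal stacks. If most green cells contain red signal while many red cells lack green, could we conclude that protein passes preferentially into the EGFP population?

Review: Stacked cells are the customary objection to such claims, but your confocal stacks should resolve them.

My concern is that the discovery consists entirely of one probe appearing where the other probe's target is. An imperfectly selective probe produces that appearance without anything moving. If only one of a pair is at fault, the artifact even seems to have a direction.

Here, anti-RFP binding to EGFP would make green cells look like recipients, while dsRed cells would look like donors that received nothing. You could report directional transfer in a culture with no exchange at all.

Some rabbit anti-RFP antibodies recognise EGFP and give precisely this pattern in mixed cortical cultures, with EGFP-only cells double-positive and dsRed-only cells red-only. Many are specific, but the proposed result cannot show that green cells contain dsRed until yours is checked.

Please grow each batch alone for the same week, then fix, stain with all antibodies and image exactly as for the co-culture. Measure red across the brightness range of EGFP cells that have never met a dsRed cell. If they stain, and omitting anti-RFP abolishes it, replace the antibody and repeat. Seek native dsRed in green cells on spare coverslips too, although small amounts could escape detection. Count as possible recipients only cells exceeding a threshold set from the clean EGFP-only control.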